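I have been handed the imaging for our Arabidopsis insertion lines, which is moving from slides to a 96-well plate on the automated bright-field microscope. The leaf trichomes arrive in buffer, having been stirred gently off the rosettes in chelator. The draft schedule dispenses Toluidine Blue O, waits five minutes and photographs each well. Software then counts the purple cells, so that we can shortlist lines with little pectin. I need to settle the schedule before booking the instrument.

I need to allow at least an hour in the dye, in the dark. Five minutes suits bead-vortexed trichomes, but most stirred ones will still be pale, and the software would shortlist normal lines. Undamaged walls probably admit dye slowly, although that is unproven. Since the minimum time is unknown, I will first image aliquots at 5, 30, 60 and 120 minutes, then give every well the same incubation, long enough for all lines to level off. I will suspect pectin loss only where Ruthenium Red is weak as well.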